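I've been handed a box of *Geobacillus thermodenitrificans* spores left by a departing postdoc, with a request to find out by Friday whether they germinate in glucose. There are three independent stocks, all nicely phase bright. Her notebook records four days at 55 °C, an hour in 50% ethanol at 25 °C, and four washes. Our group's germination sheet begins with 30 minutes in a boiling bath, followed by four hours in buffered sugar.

The ethanol entry decides this for me. These stocks have had their activation already. If I follow our sheet and boil them too, I should expect 5% germination at most, however responsive they are now. Her washes won't prevent that. I'd be reporting a negative that I had caused myself.

So I'll skip the bath and incubate each stock at 55 °C in buffer, with and without 100 mM glucose. I'll score 100 to 150 spores initially and after four hours, taking grey and dark together as germinated. For a fraction p of n spores, my standard error is √[p(1−p)/n], and I won't quantify below about 5%.

The evidence for this effect comes from a single laboratory, so I'll boil one spare aliquot per stock to see whether ours behaves that way. Untreated and heat-only controls would require fresh, water-washed crops, because everything in this box has met ethanol.

If even the unboiled spores stay bright, I'll check viability on rich agar and grow those fresh crops before I call the strain unresponsive.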